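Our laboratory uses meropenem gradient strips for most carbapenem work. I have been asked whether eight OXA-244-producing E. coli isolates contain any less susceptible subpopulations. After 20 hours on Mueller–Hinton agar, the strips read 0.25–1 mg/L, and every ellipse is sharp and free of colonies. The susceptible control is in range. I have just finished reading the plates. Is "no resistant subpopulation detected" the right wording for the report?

Hold the report and reincubate those plates, control included, until they reach 40 hours. OXA-244 is an OXA-48-like enzyme, and survivors in such isolates can take well beyond one night to become visible. A strip, like a disk, reveals them only once they form colonies, so today's empty ellipses leave the question undetermined.

1. Write down the minimum inhibitory concentrations (MICs) now and photograph the ellipses. Susceptibility categories must come from the standard-time reading, whatever grows later.
2. Give the plates another 20 hours at 37 °C.
3. Inspect each ellipse under good light next to its earlier image, counting even sparse, small colonies.
4. Examine the control's ellipse. It is reasonable to worry about meropenem deteriorating, and a control that stays clear for the same period argues against that as the sole cause. Growth there means repeating the test.
5. If you can, run companion plates on the same schedule with a 10 µg meropenem disk and a 10 µg meropenem plus 5 µg avibactam disk. Suppression of colonies by avibactam suggests that they rely on the enzyme, even with little change in zone size. Skip this comparison for metallo-beta-lactamase producers.
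6. Identify any inner colonies. Discrete E. coli colonies make the screen positive, and you should note when you first saw them. For an ellipse that stays empty, write "screen-negative at 40 hours". State OXA-244 production on its own line.

The evidence for the longer reading is sparse and comes from disks, so the companion plates also let you check your strips. Because the enzyme may deplete meropenem locally, late colonies do not prove heteroresistance. Measure their MICs against the parent's straight away, before drug-free culture lets resistance slip, and confirm with population analysis profiling. Very rare survivors can still be missed, and a clear ellipse does not show that meropenem therapy will succeed.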